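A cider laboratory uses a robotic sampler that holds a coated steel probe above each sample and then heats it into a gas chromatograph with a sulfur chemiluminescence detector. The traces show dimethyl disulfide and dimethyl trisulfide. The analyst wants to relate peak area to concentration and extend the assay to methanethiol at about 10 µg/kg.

Thiol delivered equals thiol sorbed minus thiol lost. Polysulfide delivered equals polysulfide sorbed plus any formed. If steel oxidizes thiols, even a carbon-containing coating could therefore deliver no methanethiol while exaggerating polysulfides.

So avoid steel while supplying surface area and capacity. Suspend a thin-film SPME device and one glass-jacketed PDMS stir bar above unstirred cider for about 150 minutes at 40 °C, then desorb them together.

Oxidation is unproven and laboratories disagree, so spike methanethiol alone at 10 µg/kg and check that it appears without the polysulfides growing.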